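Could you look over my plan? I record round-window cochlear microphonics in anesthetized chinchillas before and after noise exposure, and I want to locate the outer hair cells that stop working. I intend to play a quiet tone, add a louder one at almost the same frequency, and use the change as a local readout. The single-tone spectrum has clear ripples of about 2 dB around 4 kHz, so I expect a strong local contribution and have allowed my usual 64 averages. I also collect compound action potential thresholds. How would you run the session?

A quick run could show no measurable local response in a perfectly healthy ear. Your second tone suppresses cells at the probe's traveling-wave peak, where phase turns rapidly and currents mostly cancel. At 4 kHz, expect their net contribution to be about 18 dB below the whole microphonic. Even that is enough to make your 2-dB ripples.

Here is what I would do.

1. Choose the suppressor frequency for the place you want to examine, and divide by 2.1 to get the probe. For the 4-kHz place, use a probe near 1.9 kHz. It drives those cells nearly in phase, giving a contribution only about 8 dB down. If you need the probe's own peak, put the suppressor 40 Hz below the probe instead.

2. Use separate speakers, starting with the probe at 30 dB SPL and the suppressor at 55. Modeling suggests that intense suppressors can hide lost amplification and blur location.

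3. Calculate residual = CM(probe) − CM(probe + suppressor), using complex microphonic amplitudes at the probe frequency.

4. To match your single-tone signal-to-noise ratio, multiply the averages per condition by 2 × 10^(D/10) for a residual D dB down, assuming independent noise. Your 64 become roughly 800 with wide spacing, or 8,000 with close spacing. Pilot several neighboring frequencies, since close-spacing residuals ripple strongly.

5. Take half the difference between repeats as noise. Accept baselines at least 6 dB above it that repeat within about 5 dB.

6. Sweep at a fixed ratio before and after exposure, and plot the change against suppressor frequency. The dip should line up with your threshold shifts.

7. Examine phase for probes under about 2 kHz, where steep slopes suggest neural contamination.

The evidence is limited and does not cover apical damage, so confirm that a second ratio puts the dip in the same place. Expect wider spacing to improve signal size, with similar sensitivity to damage.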